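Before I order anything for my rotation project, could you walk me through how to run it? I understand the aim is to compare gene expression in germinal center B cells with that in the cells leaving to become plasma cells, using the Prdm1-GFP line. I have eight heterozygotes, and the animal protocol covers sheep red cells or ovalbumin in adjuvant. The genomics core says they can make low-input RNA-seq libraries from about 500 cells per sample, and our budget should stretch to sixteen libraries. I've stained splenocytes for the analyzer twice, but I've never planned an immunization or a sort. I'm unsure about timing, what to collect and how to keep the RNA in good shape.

I'd use sheep red cells, which give large splenic germinal centers (GCs) without adjuvant, and harvest on day 10. Ovalbumin is better only if you need to track antigen specificity.

1. Pilot with two mice to check staining, yield and RNA quality. Book an operator-assisted sort and ask the core which lysis buffer to buy.
2. Inject the other six intraperitoneally with about 2 × 10^8 washed red cells in 200 µl PBS.
3. Mash spleens in cold PBS with 2% serum, lyse red cells, Fc-block and stain for viability, B220, CD38, Fas, GL7, CD138 and IgD. Leave FITC free, and bring single-stain controls and immunized wild-type splenocytes to set the GFP gate.
4. Gate live, IgD-low, B220-positive, Fas-positive singlets and plot GL7 against GFP. Collect GL7-positive, CD38-low, GFP-negative GC cells. For your presumed precursors, pool the rare GL7-positive GFP-positive cells with GL7-low or negative GFP-bright cells, since GL7 seems to fade as Blimp-1 rises. Exclude GL7-negative GFP-dim cells, which are mostly unmutated and probably extrafollicular. GC origin is only inferred, so check kept and rejected fractions for V gene mutations in the pilot. Separately collect GFP-high, CD138-high, B220-intermediate or low plasma cells, a reference that is probably mostly extrafollicular this early.
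5. Sort 500 cells per sample through a 100 µm nozzle directly into lysis buffer. Keep everything cold and RNase-free, then spin, freeze on dry ice and store at −80°C. Freeze duplicates whenever possible.
6. Submit six GC and precursor pairs plus four plasma cell references in one batch, and include mouse as a factor in the analysis.

If precursors are scarce in the pilot, deplete IgD-positive cells magnetically before sorting. Avoid CD43-based B cell kits, which can remove the cells you want.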